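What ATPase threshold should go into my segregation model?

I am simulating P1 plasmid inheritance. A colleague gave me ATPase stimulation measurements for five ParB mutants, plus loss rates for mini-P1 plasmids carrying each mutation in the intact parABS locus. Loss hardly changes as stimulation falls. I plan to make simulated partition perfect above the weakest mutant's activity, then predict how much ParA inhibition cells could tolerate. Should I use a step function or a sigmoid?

Best answer: Your data justify neither. The flat curve may reflect the constructs, because making Par proteins next to their centromere can conceal impaired partition. Your inhibition predictions would inherit that error, and a constitutive promoter is unlikely to cure it.

Ask your colleague for a second series, with each whole operon on a compatible low-copy plasmid and parS on a reporter lacking partition and killing genes. Using empty vector for comparison, they should first adjust expression until wild type fully stabilizes the reporter. Then they should select only for the operon plasmid and follow the reporter-bearing fraction F over n generations.

Calculate L = 1 − (Fₙ/F₀)^(1/n), and plot both series against wild-type activity divided by mutant activity. Check that abundance, copy number, binding and self-association are unchanged. Apparently normal alleles may now be lost hundreds of times faster than wild type, though this expectation rests on mini-F and needs testing in P1.

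Use the new series to order the alleles and the old one for natural loss rates. Neither supplies your threshold, since deficits in cells may differ from those in vitro.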